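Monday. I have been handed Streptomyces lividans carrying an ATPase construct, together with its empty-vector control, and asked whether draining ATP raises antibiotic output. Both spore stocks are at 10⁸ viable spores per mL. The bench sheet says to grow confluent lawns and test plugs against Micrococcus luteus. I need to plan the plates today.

What does my control need to be? It has to be comfortably fed while the engineered strain runs short of energy. A confluent lawn probably starves early, switching on antibiotics without any construct. I could end up comparing two induced cultures.

The spore count is therefore my main decision. I will dilute both stocks ten-thousandfold and spread 100 µL, giving 10³ per plate. Support for that number is slight, and other groups have mixed experience, so I will add plates at 10⁴ and 10⁵ to see where my own control becomes active.

Every dish gets 20 mL of R2YE with no added phosphate, as extra phosphate could silence both strains. I will grow them at 28 °C and plug similarly covered patches on days two, three and four. Cellophane duplicates will tell me whether dry biomass differs.

Then I will repeat the condition that gives dependable growth and small control zones. If the zones match, I still want mycelium and agar extracts run on the same LC-MS before writing "no effect".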